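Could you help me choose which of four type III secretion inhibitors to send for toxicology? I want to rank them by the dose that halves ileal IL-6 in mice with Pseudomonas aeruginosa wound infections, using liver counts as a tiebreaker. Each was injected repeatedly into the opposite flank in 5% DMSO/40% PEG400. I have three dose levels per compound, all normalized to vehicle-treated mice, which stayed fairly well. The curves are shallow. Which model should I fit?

Hold off on ranking, because your vehicle may have flattened those curves. That much PEG400 inhibits Pseudomonas, and the blend can reduce organ burden and cytokines wherever the wound is relative to the flank you inject. Neither normalization nor curve fitting recovers benefit when little disease remains. Support for this comes from one animal model, so test it yourself. Give infected mice saline, your blend or aqueous 2-hydroxypropyl-β-cyclodextrin at identical volumes and times, and check bacterial growth in each vehicle. Choose one that behaves like saline, confirm solubility, then repeat the dose series with both controls and rank those results.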